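On a quick reading, I'd have taken a toxic protein in downstream neurons as proof that it passes between cells. But the vector-treated pathway supplying it is dying, and its terminals possibly spill vector, which the recipients then express. The apparent spread could be a by-product of degeneration.

I'd have misread the Arabidopsis case too. Embryos put on an auxin synthesis blocker immediately after dissection may yield no new embryos, apparently showing an absolute need for auxin. Yet they can simply be dead, and nobody knows why. I see no shared mechanism, only a shared trap: injury supplies the expected answer.

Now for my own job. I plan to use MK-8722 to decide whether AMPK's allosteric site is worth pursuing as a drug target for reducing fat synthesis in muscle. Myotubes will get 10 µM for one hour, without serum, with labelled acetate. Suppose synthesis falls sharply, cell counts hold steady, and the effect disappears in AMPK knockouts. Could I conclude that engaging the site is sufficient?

I'd be resting a specific claim on one heavy exposure, and heavy exposures can break things that yield the same readout. My equivalent of the dying terminals and embryos would be impaired mitochondria, which can raise AMP and so activate AMPK anyway. That route also vanishes in knockouts. Scoring survival exposes the plant problem, but would miss mine, since respiration drops without cell loss. I could claim AMPK dependence, but might badly oversell what a clean allosteric drug would achieve.

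The fact to remember is that 10 µM MK-8722 causes energy stress in muscle cells, whereas about 1 µM signals without measurable respiratory harm. I'll titrate from 0.1 to 10 µM, include phenformin for comparison, and blot phospho-ACC, phospho-raptor and AMPK phospho-Thr172. Any dose that lifts Thr172 is suspect until I've checked oxygen consumption. Then I'll measure fat synthesis at the lowest dose that phosphorylates the substrates strongly with Thr172 near baseline.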